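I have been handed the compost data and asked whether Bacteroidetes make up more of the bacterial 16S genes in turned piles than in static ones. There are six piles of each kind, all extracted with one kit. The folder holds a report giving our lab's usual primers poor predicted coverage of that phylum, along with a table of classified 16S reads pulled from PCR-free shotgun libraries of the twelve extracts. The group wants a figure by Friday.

Reads like these arise when extracted DNA is fragmented, joined to adapters and sequenced, after which software picks out the pieces of 16S genes. So does the primer report bear on them?

It would if these were amplicons. Each taxon's share would then depend on how well it amplified relative to the community average, and a phylum with poor predicted coverage could come out either too low or too high. I would want group-specific and total-bacteria qPCR on the same extracts before saying which.

But these libraries were PCR-free. The primers in that report never touched this DNA, so there was no competition for them and I have no primer bias to measure.

I will do the ordinary analysis. For each pile, I will divide Bacteroidetes 16S reads by all bacterial 16S reads, leaving out organelle sequences. Then I will plot the twelve values and estimate the difference between treatments with a confidence interval, using piles as replicates. The axis will read "share of bacterial 16S reads," and the report can stay in the folder.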